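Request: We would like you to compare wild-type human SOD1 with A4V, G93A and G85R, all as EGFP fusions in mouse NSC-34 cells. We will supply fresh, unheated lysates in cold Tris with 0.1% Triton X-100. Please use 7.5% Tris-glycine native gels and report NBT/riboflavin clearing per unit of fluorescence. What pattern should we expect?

Reply: The usual fear is losing activity during extraction, but your cold, mild lysis should preserve it.

We are more concerned that everything within one zone will be treated as one substance. A separation pools whatever it cannot tell apart. When stallion sperm are spun onto a very dense cushion, damaged cells float there alongside intact ones, and a tidy band conceals the mixture.

Your unwanted companion is mouse SOD1, which runs too close to SOD1-EGFP on these gels for accurate densitometry. It contributes clearing without fluorescence, so the scan will look clean while the ratio rises. Expect poorly expressed or feeble variants to look healthier than they are, and even inactive G85R may seem to work. The size of the error has not been measured.

Please send tdTomato fusions, which separate well enough to quantify, and save EGFP for imaging and denaturing immunoblots. Include untransfected lysate. We will run 60 V for 30 minutes and 125 V for 2.5 hours at 4°C, confirm that the untransfected and G85R lanes show no clearing at the fusion positions, and measure with the mouse band excluded.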